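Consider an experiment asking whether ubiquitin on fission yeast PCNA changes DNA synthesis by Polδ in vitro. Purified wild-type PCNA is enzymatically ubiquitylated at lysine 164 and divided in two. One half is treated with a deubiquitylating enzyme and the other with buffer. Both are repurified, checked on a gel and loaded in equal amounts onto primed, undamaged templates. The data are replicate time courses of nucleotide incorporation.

Compare the initial rates directly, dividing the modified clamp's rate by the unmodified clamp's, and credit a reproducible difference to ubiquitin. Attribution becomes unsafe when K164R stands in for unmodified PCNA. In fission yeast cells, that substitution slows replication and lowers bound Polε in ways that deleting the ligase Rad18 does not, so it probably harms the clamp itself. Here both clamps come from one wild-type preparation, and no substitution needs controlling for. Reports on ubiquitin's contribution are mixed, so confirm your result with a second batch.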